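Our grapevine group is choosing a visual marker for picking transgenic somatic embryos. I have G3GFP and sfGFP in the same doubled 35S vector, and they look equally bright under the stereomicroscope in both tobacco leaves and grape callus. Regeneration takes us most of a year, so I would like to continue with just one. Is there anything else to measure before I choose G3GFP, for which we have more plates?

Measure both after differentiation, because a tie in callus does not guarantee a tie in embryos. In cotton, G3GFP becomes pale in somatic embryos while sfGFP and Clover stay strong from the same vector. Doubled 35S can still work well there at four months, which points to the protein. That ranking rests on one cotton cultivar, and G3GFP has worked in other crops, so grapevine needs its own check.

Regenerate several independent lines of each construct alongside empty-vector controls. Image callus, embryos at the same stage and plantlet organs with identical settings. Subtract each tissue's control background and divide the G3GFP value by the sfGFP value.

If that ratio sinks across lines as embryos form, choose sfGFP. If it holds and both remain easy to see, either will serve. If both lose signal, look into the promoter or tissue. Run PCR and a western blot before writing off dim embryos, and verify that fluorescence follows the transgene when progeny become available.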